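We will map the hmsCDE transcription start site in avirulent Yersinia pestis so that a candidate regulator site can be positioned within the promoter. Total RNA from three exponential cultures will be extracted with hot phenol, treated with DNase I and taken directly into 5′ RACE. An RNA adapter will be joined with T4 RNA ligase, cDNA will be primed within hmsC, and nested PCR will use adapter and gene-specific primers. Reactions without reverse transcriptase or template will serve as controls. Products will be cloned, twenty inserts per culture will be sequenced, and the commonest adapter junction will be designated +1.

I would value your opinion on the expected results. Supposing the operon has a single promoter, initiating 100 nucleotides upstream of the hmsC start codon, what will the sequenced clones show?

The clones will probably show mostly processed or degraded ends downstream of the true start, so the commonest junction cannot safely be called +1.

T4 RNA ligase requires a 5′ monophosphate, whereas primary bacterial transcripts carry a triphosphate, and nothing in this protocol converts it. Some clones may reach the position 100 nucleotides upstream because cells remove pyrophosphate naturally, but you could not distinguish these from cleavage products. A favoured cleavage site could dominate all three cultures while both controls stay clean.

Split each RNA sample and treat half with RppH or RNA 5′ polyphosphatase before ligation. Assign +1 to the junction enriched by that treatment.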